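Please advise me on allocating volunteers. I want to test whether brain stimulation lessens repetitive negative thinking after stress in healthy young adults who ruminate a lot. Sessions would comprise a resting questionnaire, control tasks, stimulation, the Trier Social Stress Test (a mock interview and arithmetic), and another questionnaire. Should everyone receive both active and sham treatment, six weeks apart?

Use parallel groups, and stress each person once. In this population and schedule, repetition takes the proportion whose rumination reliably exceeds the opening resting score from around 40% to nearly zero, although people still feel stressed.

Randomise to active or sham, and recalculate power accordingly. Retain the resting questionnaire and add one directly before the interview, because scores can drop in between.

Should a crossover be unavoidable, examine both baselines at each session before calling the induction failed or reversed, and commit beforehand to comparing treatments on first sessions alone.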